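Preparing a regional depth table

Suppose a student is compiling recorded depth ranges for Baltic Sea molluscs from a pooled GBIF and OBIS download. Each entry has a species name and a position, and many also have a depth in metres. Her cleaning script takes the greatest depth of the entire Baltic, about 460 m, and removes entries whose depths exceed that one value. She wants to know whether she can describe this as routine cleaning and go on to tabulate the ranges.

A bathymetry pixel holds one depth for an area in which the real depth varies. A valid sample can therefore be deeper than the pixel in which it lies. In pooled records from northern European seas, comparison with pixels roughly 100–500 m wide rejects about half of the records that have a depth. Results differ between labs, so anyone applying that comparison should measure the loss on a sample of their own data, and flag the failures instead of deleting them.

The student's script asks a different question. Its limit is the deepest point in the whole sea, and it never consults the pixel beneath a record. A mussel collected at 32 m in a pixel valued at 28 m passes untouched. An entry at 2,000 m fails because there is no such depth anywhere in the Baltic. Local variation in the seabed cannot make that entry valid as written, and excluding it is ordinary cleaning.

The procedure is short:

1. Keep a copy of the original download.
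2. Confirm that the depths and the regional maximum use the same units and sign convention.
3. Set aside entries without a depth, since they cannot contribute to a depth range.
4. Exclude entries deeper than the regional maximum.
5. State the limit, its source and the number of entries excluded.
6. For each species, tabulate the shallowest and deepest remaining values and the number of records behind them.

The table should be described as giving recorded depths, with values impossible for the region removed. It does not divide records into bottom and water-column habitats, so it needs no local comparison with the seabed. The student can call the step routine cleaning and proceed to her table.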